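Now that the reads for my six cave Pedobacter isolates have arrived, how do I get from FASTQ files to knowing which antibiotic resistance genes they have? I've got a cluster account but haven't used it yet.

You'll clean the reads, assemble each genome and search the assemblies against resistance databases. I'm assuming paired Illumina reads. For nanopore, use Filtlong, Flye and Medaka for cleaning and assembly.

1. Follow your cluster's introductory guide, copy the reads over with rsync and keep a backup. Submit work through the scheduler, usually Slurm, rather than running it on the login node.
2. Load the tools as modules, or install them from Bioconda in separate environments.
3. Trim with fastp, aiming to retain at least 30 to 50 times coverage.
4. Assemble with SPAdes using --isolate. Requesting 8 cores, 32 GB and four hours per isolate should be ample.
5. Run QUAST and CheckM2, expecting roughly 4 to 7 Mb, over 95% completeness and under 5% contamination.
6. Annotate with Bakta, then run AMRFinderPlus and RGI, downloading their databases first and recording the versions.

Take one isolate all the way through before looping over the rest. If cluster setup stalls, Galaxy can handle six genomes in a browser.

Pedobacter is distant from the clinical bacteria that dominate these databases, so add --include_loose in RGI, whose default score cutoffs can hide even close matches. Most Loose hits are noise, so start with those at 80% identity or more and 80 to 120% of reference length. These limits are rough, and native Pedobacter genes may be less similar. Compare with AMRFinderPlus and Bakta, and check promising hits with BLASTP and InterPro. The genus is often resistant to many drugs, so a short gene list doesn't imply susceptibility. You'd need MICs to establish that.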